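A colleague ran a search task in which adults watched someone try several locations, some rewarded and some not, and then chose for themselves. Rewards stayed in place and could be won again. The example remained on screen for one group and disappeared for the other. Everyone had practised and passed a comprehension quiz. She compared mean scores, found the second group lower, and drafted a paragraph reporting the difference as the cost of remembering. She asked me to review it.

Anyone who reproduces a whole demonstration, failures included, has remembered every location. Hiding the example can lead a minority of adults to do this, even after practice and a passed quiz, and in a mean their errors resemble forgetting. Before keeping that paragraph, mark every exact reproduction, leaving out demonstrations with no failures. Classify people who copy on at least half the remaining trials as habitual copiers, and compare their share between groups. Report the gap with and without them. If it largely vanishes, it points to that subgroup, although choices alone cannot explain why they copy.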